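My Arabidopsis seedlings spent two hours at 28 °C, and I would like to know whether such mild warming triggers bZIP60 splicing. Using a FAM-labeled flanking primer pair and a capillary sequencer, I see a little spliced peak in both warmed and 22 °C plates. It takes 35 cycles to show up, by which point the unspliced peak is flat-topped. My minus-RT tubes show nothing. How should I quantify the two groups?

First find out how much of that peak appears without any splicing. Copying the unspliced double hairpin region can create a spliced-size product, and minus-RT tubes lack the template to show it.

1. Put several genomic DNA reactions beside your cDNA, with similar unspliced input and the same primers, enzyme, 35 cycles and sequencer run. This control matters most.

2. Do not divide by the flat-topped peak, because saturation exaggerates the percentage. Carry in vitro transcribed spliced RNA, at roughly 1 to 1,000 copies, through your whole procedure and fit the linear portion.

3. Read each sample's copies, N, from that fit. Compute N × D / m − B, using cDNA dilution D, RNA micrograms m and genomic background B, also expressed as copies per microgram.

4. Place the detection limit three standard deviations above the average background. DTT-treated seedlings should clear it easily, and an IRE1 double mutant, if available, should correct to around zero.

Compare temperatures using corrected values. A group under the limit has no detectable splicing, although weaker activity remains possible.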